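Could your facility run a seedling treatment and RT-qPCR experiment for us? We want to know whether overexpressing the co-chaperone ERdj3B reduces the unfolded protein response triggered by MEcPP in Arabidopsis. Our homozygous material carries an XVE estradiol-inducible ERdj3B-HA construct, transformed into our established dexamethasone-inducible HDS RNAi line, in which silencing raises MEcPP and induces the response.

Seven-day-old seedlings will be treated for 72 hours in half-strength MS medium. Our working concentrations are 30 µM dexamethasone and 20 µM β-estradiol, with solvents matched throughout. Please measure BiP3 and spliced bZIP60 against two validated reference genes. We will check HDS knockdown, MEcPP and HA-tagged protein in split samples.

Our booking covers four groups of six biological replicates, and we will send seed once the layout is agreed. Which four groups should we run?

The result you care about is a fall in BiP3 and spliced bZIP60 when estradiol is added to dexamethasone. But those seedlings receive three days of 20 µM steroid as well as extra ERdj3B, and if estradiol itself dampened the response, I would see the same fall.

My first thought was vehicle, dexamethasone, estradiol and both, all in the new line. However, the estradiol group would also make ERdj3B, so it could not separate the chemical from the protein. BiP3 is also barely expressed in unstressed seedlings, leaving little room to see suppression. I need to see what estradiol does while the response is running and ERdj3B cannot be induced, and your parental HDS RNAi line allows that.

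Could estradiol simply weaken the silencing or lower MEcPP? Your split samples would reveal that, so it needs no group of its own, and matched solvents take care of the vehicle. Neither check would catch estradiol acting downstream of MEcPP. I think a large effect of that kind is fairly unlikely, but it would look exactly like the answer you hope for.

I also considered using just one parental group, given both compounds. The lines could differ in silencing strength after transformation and selection, though, so each needs its own comparison with and without estradiol. That uses all four groups and costs us the untreated baseline. We could say how far ERdj3B lowers the markers, but not how close they come to resting levels, and your HDS and MEcPP checks would show only whether the groups match. Since induction is established in the parent, which serves as a benchmark here, I am fairly confident that is the better trade. The parent also lacks XVE, so strictly any effect belongs to activating the whole construct.

I would run the parental line with dexamethasone, the parental line with dexamethasone plus estradiol, the ERdj3B-HA line with dexamethasone, and the ERdj3B-HA line with dexamethasone plus estradiol, six replicates each. The test is whether estradiol lowers log expression more in the ERdj3B-HA line than in the parent. Please send seed of both lines.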